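A piece of the milk protein κ-casein, secreted by yeast, can run on a gel at twice the calculated mass of the whole protein. Added sugars retard it, masking what proteases have removed. Sequencing the band's start exposes the loss. In general, a plausible gel position can belong to the wrong molecule.

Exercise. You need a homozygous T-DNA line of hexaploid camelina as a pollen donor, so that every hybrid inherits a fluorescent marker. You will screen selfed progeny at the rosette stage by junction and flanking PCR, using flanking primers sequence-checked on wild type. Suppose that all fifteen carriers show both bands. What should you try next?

Solution. Calling the flanking band "intact allele" is like calling the casein band "intact protein", since neither has been identified. Here the alternative is a same-sized product from a homeolog, the matching locus in another subgenome. Primers that favour their exact target in wild type may copy this relative once the insertion blocks both target copies. Usable donors, about five of the fifteen, would then be rejected as hemizygous.

Sequence the flanking band from each carrier. Unlike the protein, it must be judged by its interior, because the primers dictate its ends. Consistent homeolog bases indicate a probable homozygote. Redesign the primers with more 3' mismatches to the homeologs, and use as donors the plants that lose the band while hemizygous siblings keep it. If instead all fifteen bands match the target, suspect an abnormal insertion and take your donor from another line.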